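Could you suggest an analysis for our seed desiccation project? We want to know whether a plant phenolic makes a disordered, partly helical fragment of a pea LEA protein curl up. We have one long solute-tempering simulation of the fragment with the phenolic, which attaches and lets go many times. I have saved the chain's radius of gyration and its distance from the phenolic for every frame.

The usual comparison of attached and detached frames can invent compaction, because detached frames may be roughly 1 Å more expanded than the protein simulated alone, despite apparent convergence. This offset is not established for every system, so measure yours. Run the fragment without phenolic, matching force field, box, temperature ladder and length. Subtract that run's mean radius from the attached mean, combining blocking errors in quadrature, and check the detached frames against it too. Finally, map radius against helicity for both ensembles, since compact helices can become commoner without shifting mean size.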